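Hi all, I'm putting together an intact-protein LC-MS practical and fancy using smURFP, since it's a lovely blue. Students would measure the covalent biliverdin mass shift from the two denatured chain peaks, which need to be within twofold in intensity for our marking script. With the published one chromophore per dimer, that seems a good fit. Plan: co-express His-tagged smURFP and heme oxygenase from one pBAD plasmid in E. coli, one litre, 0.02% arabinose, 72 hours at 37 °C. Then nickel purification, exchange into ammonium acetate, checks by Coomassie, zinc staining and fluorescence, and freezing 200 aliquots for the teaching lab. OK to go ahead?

One biliverdin per dimer would give equal amounts of modified and unmodified chain, and the shift of roughly 583 Da is easy to resolve on a protein this small. The thioether linkage should survive denaturing LC-MS, and ammonium acetate is a suitable volatile buffer, so the measurement itself looks sound.

The uncertain step is treating the published stoichiometry as a property of every dimer in your flask. Protein production and chromophore supply are separate processes, even from one plasmid. Biliverdin depends on heme synthesis, oxygen and heme oxygenase activity, and a litre of culture can make protein faster than it makes pigment. Your preparation could therefore contain many empty dimers alongside loaded ones. Seventy-two hours may help loading, but does not guarantee it, and nickel resin will collect both forms.

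Your script leaves limited room for that. Assuming similar ionisation, between a third and two thirds of the chains must carry biliverdin. If only half the dimers acquired one chromophore, the unmodified peak would be three times the modified one, and students doing everything correctly would fall outside the window. The two forms may also differ in ionisation or retention, shifting the observed ratio further.

None of your checks would reliably warn you. Coomassie shows amount and purity, zinc staining shows that some bilin is covalently attached, and fluorescence shows that some protein has matured. A mostly empty preparation could pass all three and still be a lovely blue.

Go ahead with expression and purification, but before making the 200 aliquots, run one sample of the pooled batch through the students' exact LC-MS method and marking script. If the peaks are comfortably within twofold, aliquot and freeze. If unmodified chain dominates, incubate the pool with added biliverdin, remove the free pigment and remeasure, freezing once it passes. Should the ratio still fall outside the window in either direction, widen the script's tolerance to suit the batch, since two clearly resolved peaks will give the same mass shift even at unequal heights.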